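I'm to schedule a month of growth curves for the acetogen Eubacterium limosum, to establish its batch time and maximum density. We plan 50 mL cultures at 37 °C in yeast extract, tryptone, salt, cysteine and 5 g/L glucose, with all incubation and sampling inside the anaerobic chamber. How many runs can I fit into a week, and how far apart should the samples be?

Oxygen entering at each sampling is the obvious worry, but the cultures never leave the chamber.

What bothers me more is timing an organism in a broth that nobody has shown to be sufficient. Plenty of fuel can coexist with too little of something else, and then the broth sets the pace. Stretched mouse muscle shows no detectable rise in protein synthesis in a buffer with glucose and amino acids, yet responds in complete medium, possibly because it is better nourished.

My metals would come only from the extracts. If they run out, I'll build the month around an artificially slow batch and report a low ceiling. Another acetogen, *Clostridium ljungdahlii*, is iron-limited in the equivalent fructose broth, despite growing reproducibly and finishing its sugar. It takes half as long with 20 µM iron(II).

I can only suspect that here, so a pilot comes before the calendar. I'll split one preculture, with and without 5.6 mg/L iron(II) sulfate heptahydrate, and measure OD and glucose every two hours. A flat consumption rate with glucose remaining would suggest a limitation. If iron removes it, I'll supplement every run and schedule from the faster curve. Otherwise, I'll test other nutrients, and then pH.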